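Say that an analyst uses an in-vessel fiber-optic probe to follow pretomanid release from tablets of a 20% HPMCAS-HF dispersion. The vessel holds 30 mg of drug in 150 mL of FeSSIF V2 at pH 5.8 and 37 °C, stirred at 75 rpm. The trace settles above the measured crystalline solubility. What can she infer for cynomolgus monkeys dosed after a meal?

Every point on this trace shares one pH, whereas the fed monkey intestine reportedly spans 5–6.

The probe gives concentration C, and dividing by crystalline solubility gives S = C/Cs. Acidity limits release from this matrix, so S exceeds 1 at pH 5.8 but is about 1 at 5.0–5.5. Crystalline drug releases equally throughout. One trace therefore cannot represent the range, and she should record both forms at 5.0, 5.5, 5.8 and 6.0.

Food delays and tends to lower this dispersion's exposure, for reasons still unsettled, so she should follow the drop with matched fed and fasted dosing.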